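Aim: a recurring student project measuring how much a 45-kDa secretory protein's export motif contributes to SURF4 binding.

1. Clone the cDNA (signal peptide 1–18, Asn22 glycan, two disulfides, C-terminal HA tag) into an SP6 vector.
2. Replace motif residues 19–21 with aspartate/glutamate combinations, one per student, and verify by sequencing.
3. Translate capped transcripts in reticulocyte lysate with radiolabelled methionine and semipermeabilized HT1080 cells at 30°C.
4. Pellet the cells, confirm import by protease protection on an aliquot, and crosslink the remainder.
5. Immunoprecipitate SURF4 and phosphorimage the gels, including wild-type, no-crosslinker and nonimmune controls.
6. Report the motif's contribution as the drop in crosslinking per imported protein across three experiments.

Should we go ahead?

We want lost crosslinking to mean lost recognition of the motif, so we need to know what state the imported protein is in. The HA tag is at the opposite end of the sequence and common to every construct, making it a minor worry. Acidic substitutions could reduce import, but normalizing to protected protein handles that. They also remove no crosslinking site for an amine reagent, unless the original motif contains lysine.

The lysate brings more than ribosomes, though. Standard reticulocyte preparations commonly contain DTT, and labelled methionine often carries a reducing stabilizer. These reach the ER lumen and can prevent our two disulfides from forming. Reduced protein would still be protected from protease, yet could be held by chaperones or aggregate instead of meeting SURF4. Wild type would suffer too, so the motif's apparent contribution could shrink without any listed control explaining why. The plan doesn't specify redox conditions, so this risk stands.

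The substitutions also have other possible effects. Residues 19–21 immediately follow the signal cleavage site and immediately precede the glycosylated asparagine. Acidic residues are often tolerated there, but particular combinations could alter cleavage or glycan occupancy, although labs report mixed results on the glycan effect. SURF4 reads the newly exposed amino terminus, so a retained signal peptide would hide the motif, while a neighbouring glycan could change access and calnexin binding. Protease protection counts all these forms as imported.

I would go ahead with two precautions. First, we should use lysate without added DTT, titrating oxidized glutathione until wild type oxidizes, as judged by alkylated samples on reducing and nonreducing gels. Second, each student should compare their protected product with wild type, with and without Endo H, beside uncleaved and mature-length markers, and attribute a drop to the motif only when processing matches. I'm fairly sure the redox risk matters with standard lysate, and less sure that processing will differ.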